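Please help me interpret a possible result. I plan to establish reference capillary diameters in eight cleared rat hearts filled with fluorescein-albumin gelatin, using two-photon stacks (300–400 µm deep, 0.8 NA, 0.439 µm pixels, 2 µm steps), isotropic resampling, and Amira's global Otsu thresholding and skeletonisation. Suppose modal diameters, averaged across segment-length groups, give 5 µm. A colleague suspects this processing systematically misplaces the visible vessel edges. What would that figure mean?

Your colleague's concern comes down to where Otsu cuts the blurred edge. A one-pixel error on each side would change the diameter by about 0.9 µm, which would matter. However, lateral resolution should be roughly 0.5–0.7 µm, and with bright, filled lumens on a dark background, Otsu usually falls on the steep part of that edge. Dimming with depth can thin deeper vessels, but should be modest in well-cleared tissue. Axial blur is worse, although a radius measured to the nearest boundary mostly follows the sharper lateral edge. I would expect errors of a few tenths of a micrometre, with the mode resisting occasional merged vessels.

The preparation also affects size before imaging. Albumin and set gelatin retain the dye well, but filling pressure can distend vessels, and fixation and clearing can shrink or swell both cast and tissue. A 10% linear change would mean 0.5 µm, without any misplacement of visible edges.

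I would read 5 µm as a fair typical diameter of the filled capillary lumens in your cleared hearts, with substantial edge bias unlikely. Report it as a reference for that preparation, since living diameters may differ. Comparing it with half-maximum widths in shallow and deep raw slices would address your colleague's doubt directly.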